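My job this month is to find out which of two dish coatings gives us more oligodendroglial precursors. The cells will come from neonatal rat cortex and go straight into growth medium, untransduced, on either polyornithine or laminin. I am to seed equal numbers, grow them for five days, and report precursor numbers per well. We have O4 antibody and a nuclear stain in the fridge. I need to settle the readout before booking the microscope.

Normally I would count O4-positive cells, which can mislead when Sox10 is introduced: in adult rat adipose stromal cells, that transgene alone turns on O4 without full conversion. There I would wait at least three to four weeks and count small, branched cells positive for myelin-associated glycoprotein (MAG), against vector-only and Sox10-only wells.

But my cells are neural and carry no transgene. Rat neural-derived precursors are mostly O4-positive and have very little Mag mRNA, so requiring MAG would risk missing them. I will count O4-positive cells on day five as planned.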